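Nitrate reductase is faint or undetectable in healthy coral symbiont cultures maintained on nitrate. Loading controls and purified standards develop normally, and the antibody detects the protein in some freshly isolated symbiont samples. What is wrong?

Probably nothing is wrong with the blot. Coral symbionts growing steadily on nitrate can show little or no nitrate reductase while still assimilating nitrate, perhaps because a small pool is enough. The protein accumulates when starved cells meet nitrate again.

The best test is to wash exponential cells into nitrogen-free medium for four days, add about 500 µM nitrate without ammonium at lights-on, and sample at 0, 3 and 6 hours. Your strain may need different timings. Blot these beside an unstarved culture and a positive fresh isolate, and assay activity in parallel. If a band appears, it was regulation, and you have your harvest time.

If not, I would consider these explanations in order:

- You may be missing the peak. Abundance can vary over the day and fall as growth slows or nitrate runs out, so measure nitrate in the medium and sample every four hours over a full cycle after resupply.
- Reduced nitrogen may be repressing it. Check for ammonium from the seawater or bacterial recycling, and switch to artificial seawater if needed.
- The cultures may be different species from the fresh isolates, with a less recognisable epitope. Compare their genotypes.
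- The enzyme may degrade during extraction while sturdier loading controls survive. Spike purified standard into a pellet before lysis, and use hot SDS extraction if it disappears.

Clear activity without a band even after induction points to poor antibody recognition or sensitivity, which calls for another antibody or targeted mass spectrometry.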